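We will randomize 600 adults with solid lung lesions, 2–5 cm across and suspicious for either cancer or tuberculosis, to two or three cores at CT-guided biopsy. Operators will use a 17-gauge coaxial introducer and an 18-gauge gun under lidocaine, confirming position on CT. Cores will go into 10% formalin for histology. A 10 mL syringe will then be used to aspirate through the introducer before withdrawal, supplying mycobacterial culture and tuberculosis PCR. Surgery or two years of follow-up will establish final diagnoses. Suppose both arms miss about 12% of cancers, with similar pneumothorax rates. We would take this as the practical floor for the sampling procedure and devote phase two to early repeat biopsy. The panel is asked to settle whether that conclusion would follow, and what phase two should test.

A miss here means that the pathologist saw no diagnostic cancer in the cores. That can happen because the needle never reached tumor, because it sampled necrosis or inflammation, or because malignant cells were retrieved but never examined. Would equal miss rates distinguish these?

I doubt the reference standard is the problem, since surgery or two years of follow-up should expose most cancers of this size. Gross targeting failure should be uncommon with CT confirmation in lesions of 2 to 5 cm, although CT position does not prove viable tissue. The trial could overlook a modest benefit from the third core, but even if I grant exact equality, cores through one introducer sample nearly the same place in the same way. Their failures are correlated, so a plateau shows only that another similar core adds little. Similar pneumothorax rates speak to safety and say nothing about a floor.

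Then I notice that the procedure collects a second kind of specimen. Suction through the introducer can recover loose cells and fragments from the disrupted tissue, including friable tumor that cores retain poorly. All of it goes to culture and tuberculosis PCR, neither of which can register a malignant cell. A cancer present only in that syringe counts as a sampling failure even though it was sampled. The aspirate may prove to be mostly blood or debris, so I cannot predict how many cases it would rescue, but finding out requires no further pleural puncture, whereas repeat biopsy does.

I am confident that the floor conclusion does not follow. Phase two should test adding cytology with a cell block from that aspirate, measuring within each patient the extra cancers detected and any false positives against final diagnosis. I would reserve an unfixed portion for microbiology first, and have the cytology read blind to the cores.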